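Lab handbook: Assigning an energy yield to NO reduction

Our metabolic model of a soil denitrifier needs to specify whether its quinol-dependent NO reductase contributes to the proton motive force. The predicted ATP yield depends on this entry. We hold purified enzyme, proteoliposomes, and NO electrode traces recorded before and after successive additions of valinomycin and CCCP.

1. Assay the enzyme in detergent with solvent, each ionophore and both together, at working concentrations. Valinomycin can inhibit the reductase directly, and losing a third of the activity would erase a 1.5-fold stimulation. Evidence comes from one enzyme, so check ours.

2. Repeat the liposome runs using only a protonophore that left activity unchanged, starting with 10 µM CCCP. Use fresh vesicles, because CCCP cannot undo inhibition by valinomycin already present.

3. Record coupled and uncoupled traces separately to exhaustion. Divide the uncoupled slope by the coupled slope at the same low NO concentration, around 5–10 µM. High NO can preferentially suppress the uncoupled rate.

4. Confirm this respiratory control ratio with a second donor system, and check that a cytochrome c-dependent NO reductase shows no stimulation, since donors can create gradients themselves.

5. Enter a reproducible ratio near 2 as support for charge transfer. It establishes neither pumping nor the number of charges moved. If the ratio stays near 1, measure membrane potential before entering zero, because a gradient-insensitive step may limit turnover.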